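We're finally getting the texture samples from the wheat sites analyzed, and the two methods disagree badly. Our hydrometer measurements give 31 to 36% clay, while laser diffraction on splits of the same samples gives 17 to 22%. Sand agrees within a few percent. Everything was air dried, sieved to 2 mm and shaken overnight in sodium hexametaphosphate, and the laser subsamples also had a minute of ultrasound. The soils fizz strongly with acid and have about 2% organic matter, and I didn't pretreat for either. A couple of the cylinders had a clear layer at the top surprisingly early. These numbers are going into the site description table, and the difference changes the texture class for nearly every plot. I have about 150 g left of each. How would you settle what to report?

I'd report sedimentation values, because texture classes were built on them and laser diffraction routinely reads less clay. Check yours first, though: early clearing suggests flocculation, so even the hydrometer clay may be low.

Rerun three or four samples, including those that cleared, using 40 g each. Wash out soluble salts, remove organic matter with peroxide, then disperse in 100 mL of 50 g/L hexametaphosphate and read against a blank. Keep the carbonates, since acid would dissolve part of the soil you're describing.

If the suspensions stay dispersed and clay agrees within about three points, use your originals. Otherwise, rerun everything that way, sending any that still flocculate for pipette analysis. State the method and that carbonates were retained, and footnote the laser range.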